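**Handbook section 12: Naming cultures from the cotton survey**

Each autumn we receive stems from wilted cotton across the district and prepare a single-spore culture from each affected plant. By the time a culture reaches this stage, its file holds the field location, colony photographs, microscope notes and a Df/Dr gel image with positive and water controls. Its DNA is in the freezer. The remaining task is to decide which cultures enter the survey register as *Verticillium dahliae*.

More than one species can produce the 490 bp Df/Dr band. *Gibellulopsis nigrescens*, a similar-looking fungus also found on cotton, can do so readily, and *V. isaacii* and *V. longisporum* A1/D1 can also amplify. Our routine controls do not test for this, so even a wholly consistent file supports only a provisional name.

1. **Sequence ITS from every culture to be registered, using ITS1/ITS4.** This is the essential step, because the sequence separates fungi that the gel cannot. Strong positives are not exempt.
2. **Inspect the traces.** Repeat poor reads and repurify mixed cultures, since unreliable bases give unreliable placements.
3. **Build a reference tree.** Align the reads with authenticated sequences of all ten *Verticillium* species and *G. nigrescens*. Trim to a common length, bootstrap the tree and root it on *Gibellulopsis*. A best database match is inadequate because true *V. dahliae* often matches entries labelled *V. longisporum*.
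4. **Run A1f/A1r with a *V. longisporum* control.** The hybrid gives 310 bp and *V. dahliae* gives nothing. This catches lineage A1/D3, whose ITS is of the *V. dahliae* type.
5. **Look again at resting structures.** *V. dahliae* makes microsclerotia, while *G. nigrescens* makes only chlamydospores. Their absence is uninformative because cultures can stop forming them.
6. **Sequence actin or elongation factor 1-alpha if placement is unclear.** These genes add resolution, though slight ITS variation within the species is normal.
7. **Register the name only after placement with *V. dahliae* and a valid negative A1 test.** A clean sequence overrules Df/Dr. Enter unsequenced positives as "presumptive *V. dahliae*; *G. nigrescens* not excluded".

This section applies to pure cultures only, as soil and stem extracts contain mixed DNA. The frequency of cross-reaction is poorly established and its cause is unknown. Add known *G. nigrescens* DNA to a screening run, when available, to check our own conditions.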